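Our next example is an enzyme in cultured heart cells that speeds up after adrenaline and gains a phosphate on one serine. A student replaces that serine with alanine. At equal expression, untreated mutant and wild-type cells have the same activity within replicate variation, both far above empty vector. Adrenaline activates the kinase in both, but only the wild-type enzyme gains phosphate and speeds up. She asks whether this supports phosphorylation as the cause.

Remember when alanine misleads us: it sometimes kills the enzyme, leaving nothing to stimulate. That reportedly happens at Ser-505 of phospholipase D1, where glutamine preserves resting activity and is the better replacement. It is just one site, but it is why we make both at a new position and compare baselines.

Now look at her untreated cells. Subtract the vector activity from mutant and wild type, divide the first by the second, and you get about one. Her enzyme works. She should keep alanine and conclude that the result supports activation by phosphorylation.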